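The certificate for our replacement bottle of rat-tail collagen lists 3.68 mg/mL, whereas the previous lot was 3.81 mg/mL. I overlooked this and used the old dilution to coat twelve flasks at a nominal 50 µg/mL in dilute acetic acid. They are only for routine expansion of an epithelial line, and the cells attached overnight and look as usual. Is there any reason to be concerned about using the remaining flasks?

No, go ahead and use them. The old dilution gave you about 48.3 µg/mL instead of 50, which is only 3.4% low. Routine coating tolerates much larger differences because the collagen is applied in excess, and your cells' normal attachment confirms that it worked.

Keep the remaining flasks capped and sterile at 2 to 8 °C for your usual storage period, and rinse with PBS before seeding if you haven't already, to remove residual acid. Note the lot change and update your worksheet for next time: 50 µg/mL now takes 136 µL of stock per 10 mL of coating solution.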